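A formulation scientist would naturally assume that a drug suspension is stable if its average particle size holds steady. Yet large needles can be growing, probably fed by dissolving fine particles. Light scattering reports the abundant small particles, and the needles may escape sampling entirely. More generally, a summary of the commonest members can miss the few that matter.

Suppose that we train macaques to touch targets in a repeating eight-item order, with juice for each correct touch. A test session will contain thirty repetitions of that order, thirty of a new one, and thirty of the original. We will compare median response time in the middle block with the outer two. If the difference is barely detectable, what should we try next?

A median over thirty repetitions also speaks for the majority. If the animals are slowed only briefly, those trials will be as inconspicuous as the needles, and we might needlessly retrain animals that know the sequence well. The resemblance is purely statistical, and our remedy is easier: needles require a microscope, whereas the missing trials are already in the log.

In humans, gaze suggests that adaptation starts within two or three repetitions, with similar readjustment on return. Whole-block contrasts therefore probably lose disruption on both sides. For macaques this is a suspicion, and their pace may differ.

1. Plot median correct response time per repetition. Dilution should appear as an early transfer peak that subsides.
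2. Estimate initial cost against the last pre-switch repetitions, using a provisional two-repetition window chosen before plotting.
3. Measure adaptation as early minus late transfer, less the corresponding change in the first block.
4. Score recovery separately, keeping early return trials out of the baseline.
5. If the transfer curve is flat, retain the whole-block estimate.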